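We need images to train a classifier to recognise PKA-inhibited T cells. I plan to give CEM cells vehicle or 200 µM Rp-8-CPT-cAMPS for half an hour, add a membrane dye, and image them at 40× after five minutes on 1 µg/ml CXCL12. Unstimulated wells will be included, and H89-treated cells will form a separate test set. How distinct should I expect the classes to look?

Your labels assume that adding a drug means inhibiting its target, yet this drug must win a contest with the cell's own activator. Wherever stimulation increases the activator, a dose that is ample in quiet cells may fall short.

CXCL12 does increase PKA's activator, cAMP, in this line. That is surprising for a Gi-linked chemokine, and calcium accounts for at least some of it. Expect the antagonist to round your resting cells but leave the stimulated ones deforming much like controls, probably because cAMP displaces it. H89 competes with ATP instead, so those cells will stay rounder. You would train on two similar classes and be tempted to write off the H89 images as off-target effects.

Before making that judgement, lower the coat about threefold, to 0.3 µg/ml, where the antagonist does reduce deformation. Leave its concentration and timing alone. In a small pilot, confirm that vehicle cells still change shape clearly and that treated cells change less, each relative to their own unstimulated wells. Then collect the training images at that dose.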